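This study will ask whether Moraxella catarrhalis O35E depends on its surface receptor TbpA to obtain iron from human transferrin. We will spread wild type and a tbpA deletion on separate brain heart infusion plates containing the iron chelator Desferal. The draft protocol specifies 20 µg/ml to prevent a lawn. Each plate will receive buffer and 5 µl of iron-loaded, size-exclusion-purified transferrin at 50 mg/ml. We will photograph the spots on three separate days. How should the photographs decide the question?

Receptor dependence will be judged only at a Desferal concentration where the deletion fails and wild type thrives. The drafted 20 µg/ml is unsuitable. In O35E on this agar, it leaves the background clear, yet cells without TbpA grow on transferrin as well as wild type. The photographs would make the receptor look dispensable.

We will therefore pour plates at 10, 20, 30, 40 and 50 µg/ml. Each will receive 100 µl of log-phase culture at OD600 0.05, without prior iron starvation, which reduces wild-type growth. Spotted plates will be incubated overnight at 37°C with 5% CO2.

A concentration passes if only wild type grows, and only on transferrin. Growth of the deletion or the background calls for more chelator, and failure of wild type calls for less. In this system, 30–50 µg/ml abolishes visible mutant growth while wild type grows fully.

If no concentration separates the strains with our lot, we will withhold the claim and try less protein or another preparation. Otherwise, we will fix one passing concentration for all three days.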